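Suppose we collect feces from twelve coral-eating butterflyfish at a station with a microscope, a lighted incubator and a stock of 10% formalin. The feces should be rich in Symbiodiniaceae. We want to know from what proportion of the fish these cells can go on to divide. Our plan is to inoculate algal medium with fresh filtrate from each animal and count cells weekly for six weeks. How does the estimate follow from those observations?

The outcome here is division, which only an unfixed cell can show. Had the question been how many symbionts were alive at collection, preserved feces would have served, since trypan blue leaves cells fixed alive in 10% formalin brown and colors dead ones blue.

Consider what produces a positive culture. A cell must be alive at inoculation, persist for weeks in artificial medium, and multiply. Dye reports on only the first condition, and fixation makes the other two impossible. Thus brown counts cannot stand in for the culture result. Nearly all samples from obligate coral eaters contain brown cells, yet only about half should be expected to yield cultures.

For each fish, let N₀ be the starting symbiont concentration and Nₜ the later concentration, corrected for any medium added. A sustained rise of Nₜ/N₀ above one, beyond counting error, shows division. If k fish give such cultures, the estimate is k/12. It describes growth in this medium, so a negative flask does not prove its inoculum was dead.

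Culture the fresh filtrates as planned, and report k/12.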